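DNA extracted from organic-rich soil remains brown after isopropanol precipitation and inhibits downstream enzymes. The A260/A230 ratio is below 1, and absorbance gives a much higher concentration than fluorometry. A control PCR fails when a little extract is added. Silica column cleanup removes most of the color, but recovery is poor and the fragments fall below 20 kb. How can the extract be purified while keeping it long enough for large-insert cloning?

Purify it by electrophoresis in low-melting-point agarose and recover the DNA with agarase. Your symptoms point to humic acids, which coprecipitate with DNA, inflate absorbance and inhibit enzymes. They run well ahead of large DNA, so a gel cleans and size-selects without the shearing of a column.

Load several micrograms, measured by fluorometry, into a wide well in a 1% gel in TAE. Run at 1 to 2 V/cm overnight in the cold, or use pulsed-field electrophoresis for better sizing, alongside a 40 kb marker and intact lambda DNA. Stain only the marker lanes and a sliver of sample, then cut out the unstained DNA at about 35 kb and above for fosmids, keeping it away from UV. Melt at 65 to 70°C, cool to 42 to 45°C, and digest with beta-agarase. Electroelution into dialysis tubing works well too. Use wide-bore tips throughout, and if you precipitate, don't overdry the pellet.

If brown material still travels with the DNA, include 2% polyvinylpyrrolidone in the first part of the gel to retard the humics, and run the DNA on into plain agarose before cutting. For very dirty extracts, first adjust to 0.7 M NaCl and 1% CTAB, heat at 65°C for 10 minutes, and extract gently with chloroform. Precipitating with 10% PEG 8000 and about 1 M NaCl also carries over less humic material than isopropanol.

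Before cloning, repeat the spiked PCR without BSA, which can mask inhibition, and confirm the size on a gel. Expect to lose half or more, so start with plenty. If the crude DNA is already short, or inhibition persists, re-extract without bead beating. Separating cells on a Nycodenz cushion and lysing them in agarose plugs gives the cleanest, longest DNA and is the better route for BACs, at the cost of lower yield and some community bias.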